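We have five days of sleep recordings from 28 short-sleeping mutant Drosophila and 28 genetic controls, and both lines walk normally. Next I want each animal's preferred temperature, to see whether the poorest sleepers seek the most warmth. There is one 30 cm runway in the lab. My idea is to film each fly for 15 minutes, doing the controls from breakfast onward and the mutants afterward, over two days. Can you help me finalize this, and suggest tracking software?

You can skip the software. An isolated fly reaches its chosen temperature in roughly three minutes, and one reading then is close to what you would get after fifteen. That saving matters because flies choose warmer places later in the day, so your afternoon mutants could look warmth-seeking purely from the schedule.

Equilibrate the runway at 18–30°C for about ten minutes. Add a fly, leave it alone for three minutes, and note the temperature at that spot beside its sleep record. Remove it and recheck the gradient.

Use one fixed two-hour window in the flies' mid-afternoon, alternating mutants and controls. Capacity is the window divided by trial plus handling time, so one minute of handling gives 120 ÷ 4 = 30 flies. Two afternoons will cover all 56, with 14 of each genotype per day.

The timing rests on limited wild-type evidence. Beforehand, compare readings at 3, 10 and 20 minutes in spare flies of both lines, starting with about a dozen per duration. Extend the wait only if the drift matters against a plausible effect of 1–2°C.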